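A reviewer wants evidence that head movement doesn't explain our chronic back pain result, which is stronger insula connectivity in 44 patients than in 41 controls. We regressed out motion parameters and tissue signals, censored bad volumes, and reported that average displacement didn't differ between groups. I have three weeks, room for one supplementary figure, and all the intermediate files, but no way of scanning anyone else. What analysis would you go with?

I would show that the insula effect keeps its size when motion and data loss are tightly controlled, since similar group averages don't rule out confounding. Heavily censored people can have ordinary displacement in their remaining volumes but noisier or biased connectivity, so report percentage censored by group too. Use one figure with three panels:

1. Plot each person's insula connectivity against mean framewise displacement, calculated before censoring, and against percentage censored, with a fitted line per group. You want to see patients sitting higher at the same level of each.
2. Plot the group difference and 95% confidence interval for the original analysis and four variants: covarying mean displacement and percentage censored, censoring more strictly (say 0.2 mm, keeping at least five minutes), using pairs matched on both measures, and adding global signal regression. The last targets widespread movement and breathing artifacts, but can also remove neural signal.
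3. Split the controls at their median motion and plot the same insula contrast between high and low movers, then repeat within patients. This shows whether movement mimics your finding.

Fix these choices beforehand and report them all. Judge stability by effect size, because dropping people can cost significance by itself. If your cluster was selected from the group contrast, use an independent atlas definition where possible to avoid circularity.

Start the stricter censoring first, as it needs denoising rerun. If the effect shrinks substantially or connectivity tracks percentage censored, revisit the denoising and match the number of retained volumes across participants. Soften the claim if the effect ends up small.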